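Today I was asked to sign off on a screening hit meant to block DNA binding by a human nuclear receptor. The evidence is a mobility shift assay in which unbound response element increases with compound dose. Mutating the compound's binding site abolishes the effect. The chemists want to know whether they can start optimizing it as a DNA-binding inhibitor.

I could be looking at a compound that merely stops receptor and DNA from precipitating. That would require its binding site too, so the mutant cannot decide. I will measure free probe, soluble complex, wells and smear against the DNA-only total, counting the remainder as missing. If probe returns while complex stays level, I will suspect solubilization. Before signing, I need solution titrations on centrifuged samples, under conditions where little pellets. Saturating compound must raise Kd over vehicle by clearly more than replicate error and the effect of a nonbinding analogue.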